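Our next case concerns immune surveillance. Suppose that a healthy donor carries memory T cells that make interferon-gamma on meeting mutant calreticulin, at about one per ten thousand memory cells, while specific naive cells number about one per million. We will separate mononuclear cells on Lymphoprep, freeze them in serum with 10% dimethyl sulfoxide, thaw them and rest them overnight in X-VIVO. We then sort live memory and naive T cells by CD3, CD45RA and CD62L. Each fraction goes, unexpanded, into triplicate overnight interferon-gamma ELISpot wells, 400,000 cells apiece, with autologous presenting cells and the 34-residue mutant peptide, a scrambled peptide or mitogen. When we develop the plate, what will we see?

We are sorting on CD62L, which T cells shed during freezing and thawing, so we should ask whether our fractions will be what we call them. If we stained straight after the thaw, many naive cells would look like CD45RA-positive effector memory cells. However, the overnight rest allows much of the CD62L to return, and CD45RA, which separates most memory cells from naive ones, survives freezing well. Any naive cells still misplaced would only dilute the memory fraction a little. That cannot erase a hundredfold difference in frequency, so we can trust the sort and do the arithmetic.

At one in ten thousand, 400,000 memory cells contain about 40 responders. The presenting cells can process the long peptide overnight, although not every responder will register, so we expect a few tens of spots per well above background, up to roughly 40.

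At one in a million, 400,000 naive cells contain 0.4 specific cells on average, or about one across the whole triplicate. Even that cell is unlikely to leave a spot, because naive cells need days of priming and differentiation to secrete much interferon-gamma.

Scrambled peptide should leave both fractions nearly blank. Mitogen should crowd the memory wells with spots and give considerably fewer in the naive wells. With the mutant peptide, we will see a clear response in the memory wells and only background in the naive wells.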